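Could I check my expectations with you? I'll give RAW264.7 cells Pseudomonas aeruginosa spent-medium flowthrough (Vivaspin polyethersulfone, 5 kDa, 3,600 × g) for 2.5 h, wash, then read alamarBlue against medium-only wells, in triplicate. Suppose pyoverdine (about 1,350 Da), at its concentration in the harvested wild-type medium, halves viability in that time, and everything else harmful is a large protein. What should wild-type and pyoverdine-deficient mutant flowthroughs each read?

I'll start by following a pyoverdine molecule through the spin. At about 1,350 Da it is well below the 5 kDa cutoff, so it travels through with the water while large proteins stay behind. A freely passing solute emerges at roughly its starting concentration, whatever fraction of the volume is collected. Could the membrane hold enough back to matter? Some retention or adsorption is possible, but polyethersulfone is low-binding and pyoverdine is hydrophilic, so I expect a small loss, far short of what would erase the effect. Nothing in the spin supplies enough iron to saturate it, either.

Next I picture the macrophages. In wild-type flowthrough they meet nearly the same pyoverdine dose, for the same 2.5 h, that you suppose halves viability. In mutant flowthrough they meet neither pyoverdine nor the harmful proteins. Both groups sit in medium that bacteria have partly used up, but depletion would need to be severe to matter over such a short exposure, and your premise assigns the remaining harm to proteins.

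Then they are washed and given alamarBlue. Could they recover before I read them? Dead cells cannot, and RAW264.7 cells take roughly half a day or longer to double, so survivors will not refill the well during a normal assay incubation. Some metabolic recovery is possible, but it is unlikely to hide a halving of viability. The wash also removes the spent medium, leaving little to interfere with the dye.

So I expect wild-type flowthrough to read about 50% of the control, perhaps slightly higher if a little pyoverdine is retained, and mutant flowthrough to read about 100%. That assumes the flowthrough is applied undiluted and the medium-only controls contain identically washed cells, with cell-free background subtracted from all wells.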